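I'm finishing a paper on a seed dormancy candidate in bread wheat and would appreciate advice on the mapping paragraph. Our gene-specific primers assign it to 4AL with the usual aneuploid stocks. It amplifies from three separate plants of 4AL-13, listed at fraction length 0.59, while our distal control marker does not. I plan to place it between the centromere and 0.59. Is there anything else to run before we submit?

Run the rest of the 4AL deletion series before making that claim. Line 4AL-13 carries a subtelomeric fragment despite its terminal appearance, so your gene could be near the far end of the arm. All three plants would inherit that fragment, and a single distal control can easily lie outside it.

Put 4AL-13 and your controls on one plate with the other lines. The essential ones are those with more distal breakpoints, including the nearest beyond 0.59. A larger deletion alone will not help, because a negative there would just mimic a position between its break and 0.59.

If 4AL-13 and every less deleted line amplify, your placement stands. If less deleted lines are negative, repeat those reactions. If the absences hold, leave 4AL-13 out and assign the interval from the remaining lines.

Treat the order of closely spaced breakpoints as provisional until marker patterns confirm it. Also search the assembly with your sequence. Homoeologues on 7AS and 7DS would point to the distal segment that 4AL received from 7BS.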